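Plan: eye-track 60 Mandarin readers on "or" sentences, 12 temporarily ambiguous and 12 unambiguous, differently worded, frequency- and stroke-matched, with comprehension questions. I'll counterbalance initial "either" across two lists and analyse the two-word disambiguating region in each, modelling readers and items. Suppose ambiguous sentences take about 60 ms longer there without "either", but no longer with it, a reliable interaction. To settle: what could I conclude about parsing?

I'm borrowing a method developed largely on English, so what does it rely on? It needs identifiable regions, a real temporary ambiguity, and a cue that arrives before that ambiguity. Mandarin has no spaces, and readers may preview compact upcoming words, so difficulty could leak across my region boundaries. But Mandarin fixations still track processing difficulty, and my two-word region is identical with and without "either". Leakage would probably blur the effect, and is unlikely to create a selective 60 ms one.

Does the cue translate? Mandarin typically uses paired connectives such as huozhe...huozhe, so the first may predict the second word as well as a second clause. Yet simply recognising "or" faster should help both sets, mainly near the connective. It would poorly explain a benefit confined to later disambiguation.

I also wonder about the different wording, since frequency and stroke matching won't equate plausibility. However, each sentence is its own control for "either", so fixed wording costs cancel in the interaction. Some other property would have to respond to "either" consistently in just one set, which seems less likely than the ambiguity I built in. Wording mainly limits how literally I can take the zero difference with "either".

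I could conclude that Mandarin readers use "either" during reading to reduce the cost of initially treating the noun after "or" as part of a conjoined object. That supports anticipation of clause coordination. It wouldn't prove that misanalysis never occurs, or distinguish serial from parallel parsing, and an effect in first-pass times would favour avoidance over merely easier repair.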